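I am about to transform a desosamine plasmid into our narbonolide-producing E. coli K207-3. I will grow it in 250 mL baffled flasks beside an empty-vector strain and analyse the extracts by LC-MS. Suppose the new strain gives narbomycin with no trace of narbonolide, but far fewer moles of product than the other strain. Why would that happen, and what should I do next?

That pattern does occur. The desosamine operon can reduce molar polyketide output some thirtyfold with no aglycone detectable, and the cause is unknown.

The remedy is better established than the explanation. Removing host pathways that share the TDP-sugar precursor boosts narbomycin more than tenfold. Improved sugar supply may account for the gain, but a simple shortage leaves the missing narbonolide unexplained. Those genes also help make surface glycans, so another idea, as yet untested, is that narbomycin inhibits its producer and escapes more readily through an altered envelope.

First confirm the gap. Use identical selection, calibrate each compound separately, check recovery and cell density, and compare summed moles. This verifies the loss without distinguishing between explanations.

If the gap is large, put synthase tuning aside despite the complete conversion. Leave operon copy number alone too, as reducing it costs titre. Inactivate rmlC, wecD, wecE, vioA and vioB, expecting to reach about a third of the empty-vector output. Run that strain against its parent, and make it your producer if narbomycin per litre rises.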